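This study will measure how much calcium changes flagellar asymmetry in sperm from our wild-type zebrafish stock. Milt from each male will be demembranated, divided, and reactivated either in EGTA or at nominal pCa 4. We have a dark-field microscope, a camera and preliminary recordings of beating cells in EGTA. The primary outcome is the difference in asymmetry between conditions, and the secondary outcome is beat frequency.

A hasty result could report that calcium arrests the flagellum when the ATP concentration was simply too high. Increasing ATP accelerates beating but reduces the share of sperm that start, most sharply in calcium. At pCa 4, 150–200 µM can leave none moving while EGTA controls still beat. We will therefore select ATP in calcium before collecting waveforms.

1. The base solution will contain 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40.
2. Sperm will be demembranated in 20 volumes of base with 0.1 mM EGTA, held on ice and used within an hour.
3. Aliquots will be reactivated in 10 volumes of base with either 0.1 mM EGTA or 0.1 mM CaCl₂. All will receive 50 µM ADP to limit variation in frequency.
4. We will test 50, 100, 150 and 200 µM ATP in both solutions, scoring the fraction beating and frequency separately. The expected cutoff rests on limited evidence from one buffer, so this check is required.
5. **The concentration giving the most steadily beating cells in calcium will be used for every sample**, even if the beat is slow. We expect it to be near 50 µM. Failure confined to calcium will prompt a lower ATP level, and any buffer change will prompt a new titration.
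6. Head-attached sperm with free flagella will be filmed at about 100 frames per second, and at least five frames spanning a cycle will be traced.
7. Each cell's pooled tangent angles will be fitted against arc length as θ(s) = κs + b, with |κ| as the outcome. If residuals are skewed, flagellar regions will be fitted separately.

We expect nearly symmetric beating in EGTA and slower, more asymmetric beating in calcium. The fraction beating will accompany each comparison, and frequencies will not be presented as physiological.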